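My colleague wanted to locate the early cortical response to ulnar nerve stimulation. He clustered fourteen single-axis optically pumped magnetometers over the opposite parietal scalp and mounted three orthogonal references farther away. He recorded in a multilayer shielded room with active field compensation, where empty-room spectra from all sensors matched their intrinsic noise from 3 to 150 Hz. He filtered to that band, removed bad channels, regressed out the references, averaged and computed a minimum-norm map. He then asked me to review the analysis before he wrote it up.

His approach is sound. With so few magnetometers in one patch, I first considered whether strong, nearly uniform interference might have survived regression. That can happen in a small passive shield, where it can bury the response and displace the source maximum. In that setting I would provisionally add first-order homogeneous field correction, which projects out three uniform field patterns, and compare the signal-to-noise ratio (SNR) with and without it. Losing about half the sensor amplitude can be worthwhile if much more of the noise goes too.

However, his room already brings the sensors to their intrinsic noise throughout the band he analyses. There is no large environmental residue to justify giving up three dimensions and part of the brain's field. I advised him to keep his pipeline and finish with the usual checks.

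1. He should confirm that the stimulus triggers are aligned and that the electrical artefact does not extend into the response window.
2. He should reject contaminated epochs and estimate the noise covariance from prestimulus data processed exactly like the response.
3. He should keep the original lead field and whiten at the full rank of the good scalp channels. Regressing out separate reference sensors does not itself reduce that rank.
4. He should calculate SNR = |peak mean − baseline mean| / baseline standard deviation at sensor and source levels. A 3 ms window around the peak near 20 ms and a baseline from −200 to −100 ms are suitable.
5. He should check that the maximum lies near the central sulcus, opposite the stimulated arm.
6. He should display the norm of each cortical location's lead field beside the source map. Effects near the array's boundary deserve little trust when sensitivity is low, because minute amplitudes with minute variance can produce impressive statistics.

If these checks are satisfactory, he can write up the analysis as it stands.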